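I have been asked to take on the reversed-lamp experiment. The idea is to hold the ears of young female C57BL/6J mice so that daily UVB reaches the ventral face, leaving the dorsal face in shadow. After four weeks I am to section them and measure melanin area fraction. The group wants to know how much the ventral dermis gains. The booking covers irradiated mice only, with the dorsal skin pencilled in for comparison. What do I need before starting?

I need more mice. With the lamp on the dorsal side, this strain gains dermal melanin there while the shaded dermis slips below its unirradiated level. A comparison across the ear then credits UVB with too large an increase. Turning the exposure around appears to do something similar, though the evidence for that is thin.

I will book matched animals for the same depilation and anaesthesia with the lamp off. Both sets will go through staining together, and I will score each face's dermis and epidermis separately. Ventral gets compared with control ventral, and dorsal with control dorsal. Any claim of overall gain must come from comparing the summed faces between groups.

Is this sure to work? I cannot count on seeing a dorsal fall in this orientation. I can rely on the design, because the unirradiated animals give me untreated values whether the shaded face moves or not. If their dorsal dermis reads higher, I will also know that the pencilled comparison was inflated. I am changing the booking today.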